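A cytometrist naturally assumes that a cell which brightens when an antibody is added must bear its target. But mast cells in cultured marrow hold on to antibodies of any specificity, probably with their granules. You discover that by adding an irrelevant antibody, and never by leaving one out.

Likewise, a grower credits doubled chromosomes to the drug in the flask, although stems shaken with just medium and solvent sometimes double theirs, possibly through stress. Both people need a comparison that keeps everything except the activity they are claiming.

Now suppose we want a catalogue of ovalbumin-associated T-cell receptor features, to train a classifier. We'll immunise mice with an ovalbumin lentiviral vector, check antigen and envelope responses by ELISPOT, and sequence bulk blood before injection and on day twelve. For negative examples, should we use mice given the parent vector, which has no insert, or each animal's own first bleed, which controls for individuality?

Notice that the first bleed lacks every component of the injection, so all their effects would receive one label. It is our tube without antibody, while the parent vector is our flask without drug. Other material in the preparation probably expands T cells, and our supposed ovalbumin classifier might learn only to recognise an injected mouse.

The risk is substantial, though documented only narrowly. Empty vector can lower blood diversity roughly tenfold, on a par with vaccine, even when ELISPOT responses are almost entirely to the antigen.

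Choose the parent-vector mice, then, matching production, dose, route and schedule. Sequence both groups at both times and downsample to a common depth. Keep only features that recur after vaccine and distinguish it from empty vector, looking first at V/J biases and the abundance of clones above 1%, which may serve you better than diversity.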